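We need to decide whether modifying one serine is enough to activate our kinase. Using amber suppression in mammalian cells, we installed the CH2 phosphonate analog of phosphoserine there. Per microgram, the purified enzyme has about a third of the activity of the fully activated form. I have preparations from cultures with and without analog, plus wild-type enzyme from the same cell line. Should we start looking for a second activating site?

First find out how much enzyme contains the analog, because a partly modified preparation could explain the low activity.

Load all three preparations on an 8% Phos-tag gel with bacterially expressed serine, phosphoserine and analog standards. Try 25 mA for 100–120 minutes, shortening the run if the analog smears. Do not wait for phosphoserine to separate from serine. Despite what pKa reasoning predicts, the analog can lag well behind both, and a long run can spread its signal until you underestimate it. That would inflate your corrected activity.

Transfer the whole resolving gel and find the high, analog-dependent band. Migration has been characterized for very few proteins, so match it to your standard, use wild type to recognize native phosphoforms, and confirm the residue by tandem mass spectrometry.

Compute f = upper / (upper + lower). If the no-analog preparation represents the remainder, the modified enzyme's specific activity is [measured activity − (1 − f) × no-analog activity] / f. A remaining deficit could reflect either another site or imperfect mimicry.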